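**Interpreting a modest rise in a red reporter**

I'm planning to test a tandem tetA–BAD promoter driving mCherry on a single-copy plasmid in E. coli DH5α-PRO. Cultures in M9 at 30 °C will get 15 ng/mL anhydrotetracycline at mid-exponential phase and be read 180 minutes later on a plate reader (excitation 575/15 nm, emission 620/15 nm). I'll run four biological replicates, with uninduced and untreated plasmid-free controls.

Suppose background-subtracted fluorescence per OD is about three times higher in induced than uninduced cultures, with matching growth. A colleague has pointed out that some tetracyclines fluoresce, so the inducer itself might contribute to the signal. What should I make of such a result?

Your colleague is right that tetracyclines can fluoresce, and anhydrotetracycline does so, particularly when complexed with magnesium or bound to TetR. To explain your result, though, it would have to supply twice as much signal as the uninduced reporter, in your particular optical channel.

The wavelengths are wrong for that. Anhydrotetracycline is a yellow compound that absorbs in the ultraviolet and blue, with its visible band at roughly 430–450 nm. Your excitation window covers about 568–583 nm, where it absorbs essentially nothing. Its broad emission may tail towards the red under blue light, but you are not supplying the light needed to produce it. Binding to magnesium or TetR does not shift its absorption nearly far enough to change this.

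There is also very little of it. A dose of 15 ng/mL is about 35 nM, and uptake into cells does not increase the total amount in the well. So small a quantity of a weak fluorophore, excited so far from its absorption band, will be lost in the background.

Real induction readily accounts for the rise. Anhydrotetracycline releases TetR from the tetA promoter, and 180 minutes allows mCherry to be made and a substantial fraction to mature at 30 °C. Matching growth means that slower dilution of the protein is not the explanation, and the untreated plasmid-free cells provide a suitable autofluorescence baseline. A modest signal is also unsurprising from a single-copy construct with no arabinose added to activate the BAD promoter.

Provided the four replicates agree, take the result as genuine induction and report it with their spread. Anhydrotetracycline at 15 ng/mL raised mCherry expression per OD about threefold at 180 minutes, as expected from derepression of the tetA part of the tandem promoter.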